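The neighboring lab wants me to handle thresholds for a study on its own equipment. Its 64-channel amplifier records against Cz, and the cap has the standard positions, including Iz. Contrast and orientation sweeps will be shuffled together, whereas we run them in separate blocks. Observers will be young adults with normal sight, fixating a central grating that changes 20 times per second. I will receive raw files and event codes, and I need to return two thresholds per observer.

Shuffling only means sorting epochs by event code. Recording against Cz changes nothing either, since the acquisition reference drops out on re-referencing. What counts is the observers and the stimulus, and for these the routine whole-head average would cost me both z-score and within-session repeatability compared with a local occipital reference.

I will therefore fix bad channels and take the mean of O1, O2, Oz, POz and Iz away from every channel. Oz stays in, peak or not, because including it merely rescales its trace. I must not merge those five afterward, or they will cancel.

Then I can average the one-second epochs by condition and step, and score the 20 Hz Fourier amplitude against 13–18 and 22–27 Hz. Each observer's electrode for a condition will be the one with the top mean z in the stronger half. Heading toward weaker stimuli, I will return the last nonsignificant step preceded by at least three out of four above z = 2.33.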